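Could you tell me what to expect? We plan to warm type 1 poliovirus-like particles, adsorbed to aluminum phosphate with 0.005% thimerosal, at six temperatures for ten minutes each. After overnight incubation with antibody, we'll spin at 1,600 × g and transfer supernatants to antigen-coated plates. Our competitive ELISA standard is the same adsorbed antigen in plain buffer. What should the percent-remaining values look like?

They may look better than they should. Your separation removes solids but passes along a dissolved ingredient that is absent from the standard. Anything arriving that way can hamper detection while the calibrator performs normally. DNA extracted from cat feces, for instance, can retain PCR inhibitors that conceal parasites even after purification with a kit.

For you, the stowaway is thimerosal and the vulnerable step is on the plate. Since your assay counts missing color as antigen present, suppression could inflate potency and mask heat damage. I can't tell you by how much.

Even in unheated vaccine, thimerosal can lower the maximum optical density and change the slope, probably by affecting the coating antigen or antibody. Dividing by a starting value need not cancel that. Reserve some of the identical formulation, with its preservative, at 4 °C. Dilute it beside the heated samples and use only its plateaus and slope to fit them. Report 100 times the reference's midpoint concentration divided by the sample's. Expect that ratio to fall as heat destroys native antigen.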